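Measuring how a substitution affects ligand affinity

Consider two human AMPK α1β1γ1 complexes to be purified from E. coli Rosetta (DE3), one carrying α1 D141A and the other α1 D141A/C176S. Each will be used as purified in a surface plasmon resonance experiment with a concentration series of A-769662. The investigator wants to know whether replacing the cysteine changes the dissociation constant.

A comparison of affinities isolates a substitution only when the proteins are otherwise alike. With catalytically competent AMPK from bacteria, that condition can fail. Wild-type phosphorylates its own β1-Ser108, whereas C176S emerges with no detectable phosphate there. Since the phosphate stabilises the drug-binding pocket, those proteins need their phosphorylation matched before their drug responses are compared.

In this example, both complexes carry D141A, which makes the kinase inactive. Neither can autophosphorylate Ser108, and neither is being exposed to an upstream kinase. They therefore start in the same state at that site, and a phosphatase or kinase treatment would correct nothing.

The ordinary procedure applies. Run both proteins in the same buffer at the same temperature, subtract the reference surface and blank injections, and correct for solvent. Fit the equilibrium responses to R = Rmax × C/(Kd + C), where C is the drug concentration and Rmax is the response at saturation. Compare the replicate Kd values directly, and attribute a reproducible difference to C176S in this kinase-inactive, unphosphorylated background.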